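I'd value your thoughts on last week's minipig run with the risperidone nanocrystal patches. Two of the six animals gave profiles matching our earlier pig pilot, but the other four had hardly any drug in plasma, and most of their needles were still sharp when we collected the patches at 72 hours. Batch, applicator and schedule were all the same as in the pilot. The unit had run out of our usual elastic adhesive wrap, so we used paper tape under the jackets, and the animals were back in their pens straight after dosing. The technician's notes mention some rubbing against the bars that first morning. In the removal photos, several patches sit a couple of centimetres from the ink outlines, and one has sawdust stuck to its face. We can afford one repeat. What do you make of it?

I think the patches came loose on those four pigs, probably that first morning. The displacement and sawdust show lost contact, and needles that are still sharp at 72 hours probably came out before they could dissolve. Tips rich in poorly soluble drug may need days in living minipig skin, so even a patch that holds for the first day could leave little depot. Paper tape plus rubbing would explain it, while the two matching profiles suggest the formulation and wear time are fine. Poor initial insertion is the runner-up, though less likely with the same batch and applicator.

Before spending the repeat, match each animal's photos to its AUC and assay the used patches. I would expect nearly full loads from the four failures. If patches that stayed firmly in place also remained sharp, look harder at insertion. Either way, test the applicator and retained arrays on excised pig skin to exclude drift or storage damage.

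For the repeat, I would keep the formulation, dose and full 72-hour wear unchanged and do the following:

1. Wait for the usual elastic wrap, then trial the full dressing with placebo patches on one or two pigs for 72 hours, if your protocol allows.
2. Clip, clean and thoroughly dry the pilot sites, checking that the jacket does not drag across them.
3. Cover each patch with adhesive film, then the wrap and jacket. Confirm insertion by staining beneath an extra placebo array.
4. Keep the pigs supervised and occupied with food for the first hour, and board over rubbing points if possible.
5. Check position against the outlines at 1, 2, 4 and 8 hours, then at each bleed. Agree beforehand what counts as detachment, and do not press a displaced array back on.
6. If reusing animals, confirm washout of both risperidone and 9-hydroxyrisperidone, since the two responders may retain a skin depot.

If the placebo patches still move, add an adhesive foam frame or try a less accessible site before dosing. Report all six animals from this run with the tape deviation, but do not treat their mean as the formulation's performance.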